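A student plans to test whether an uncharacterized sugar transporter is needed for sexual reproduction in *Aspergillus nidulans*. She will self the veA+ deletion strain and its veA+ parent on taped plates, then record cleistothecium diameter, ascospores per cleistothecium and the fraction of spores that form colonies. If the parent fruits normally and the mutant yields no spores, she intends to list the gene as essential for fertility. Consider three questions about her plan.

**1. Would that outcome justify her conclusion?**

No. It would show a defect on one kind of plate, and plate conditions can limit a mutant while leaving wild type looking healthy. Strains lacking hmbB are the known example. They form only barren or small, spore-poor cleistothecia on taped or ordinary unsealed plates, but make a few of normal size at the colony edge on deep, unsealed agar. Routine plates can understate their attainable diameter about twofold and their spore content tenfold or more. Intermediate oxygen restriction might explain this, as might extra water and nutrients. Her mutant may or may not respond similarly, so she needs to check.

**2. What experiment should she run?**

She should self each strain in triplicate in three setups: ordinary taped, ordinary unsealed and deep unsealed. That makes 18 plates of complete medium, with 40–45 mL in each deep 9 cm dish. She should inoculate so that colonies have free edges and incubate at 37 °C in darkness, with every lid on.

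At two weeks and again at four, she should sample the perimeter and centre, measuring diameters and counting spores separately for normal-sized and miniature cleistothecia. Size does not guarantee fertility, so she should also plate counted spores, using thousands for the mutant and pooling cleistothecia if necessary. Viability is the number of colonies divided by the number of spores plated. Each result needs its agar volume, closure, age and sampling position.

**3. How should she act on the results?**

The comparison identifies suitable plates without revealing a mechanism. If the parent fails, she should troubleshoot the culture. If the mutant alone fails in all three setups, she should report a defect under those conditions. If taping performs as well as the alternatives, she should keep it. If either unsealed setup is consistently best, she should use it for the rest of the project.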